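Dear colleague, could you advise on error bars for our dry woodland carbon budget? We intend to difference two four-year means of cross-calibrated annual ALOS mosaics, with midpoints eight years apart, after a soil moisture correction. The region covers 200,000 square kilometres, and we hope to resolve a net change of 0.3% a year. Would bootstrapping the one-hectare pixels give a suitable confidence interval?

Your millions of pixels come from a much smaller number of acquisitions. When measurements are made in batches, each batch shares an error, and resampling its members makes the answer seem far more certain than it is.

Your batches are satellite paths. A residual offset of 0.5 dB amounts to about 1.5% a year over your interval, five times your target. Wetter late acquisitions would push the budget towards a sink, and wetter early ones towards a source, with a tight interval around either.

Please don't assume that your correction has dealt with this. Annual mosaics can have stripes that bear little relation to soil moisture, probably partly owing to the provider's processing, so the composites need attention first. Derive annual percentage change for all 16 early–late combinations of years. In overlapping 240 by 90 km windows, flag path combinations with statistics beyond the 10th–90th percentiles, and mask areas flagged in a majority of windows. Weight each year by the pairs left at that pixel.

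For the error bars, model the weighted standard error against backscatter at stable sites, and propagate it with calibration error. State alongside the interval that screening cannot detect bias common to an entire period.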